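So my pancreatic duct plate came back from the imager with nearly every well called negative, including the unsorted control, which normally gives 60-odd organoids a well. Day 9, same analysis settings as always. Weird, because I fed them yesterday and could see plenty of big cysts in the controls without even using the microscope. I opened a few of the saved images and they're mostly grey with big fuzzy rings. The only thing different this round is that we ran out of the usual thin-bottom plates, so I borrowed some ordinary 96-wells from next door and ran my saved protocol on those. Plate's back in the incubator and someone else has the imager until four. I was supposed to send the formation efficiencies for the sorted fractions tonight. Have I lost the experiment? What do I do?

Almost certainly not. You saw the cysts yesterday, and grey images with fuzzy rings are what they look like out of focus. Ordinary plates have a much thicker bottom, often at a different height, so your saved protocol probably imaged the wrong plane and the software found no edges to count.

Before four, check the controls on the tissue culture microscope. If the cysts are there, the problem is the imaging. Get the catalogue number from next door and look up the plate's bottom thickness and height. Leave the organoids in that plate, as moving them would ruin the counts.

At four, copy your protocol and select the right plate definition, or enter the dimensions. Use a 2x or 4x objective, since higher power ones may not focus through thick plastic. Focus manually on a control well, then set a z-stack through the whole gel, with steps of roughly 50 to 100 µm. If autofocus keeps failing, turn it off and use a fixed range. Test a central well and a couple of corners, and check that the detection outlines match your count by eye before running the plate. If the images are sharp but the calls are still wrong, adjust the threshold on the controls and apply it to every well. Wipe the base and check the lid for condensation too.

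If the imager won't cooperate, count by hand at 4x, focusing through each well with your usual size cutoff. At 60 or so per well, that takes an hour or two at most, and you could start now as insurance, putting the plate back to warm every 15 minutes. Efficiency is organoids divided by cells seeded, times 100. Use one method for all fractions, and count today so it remains a day 9 result.

You should still be able to send the numbers tonight. Just mention the plate change, and discard the first run's calls.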